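# Healthy-looking colonic monolayers on standard membranes break down during coculture at an anaerobic air-liquid interface

Primary human colonic cells form a continuous sheet on Matrigel-coated 0.4 µm polyester (PET) at an aerobic air-liquid interface, where they are fed only from below. When the gas above them becomes anaerobic in static culture, damaged patches appear. After a day with even the probiotic *Lactobacillus rhamnosus* GG, many cells are dead and few remain attached. A healthy aerobic monolayer therefore does not show that the support is adequate.

Use 8 µm PET carrying a thin, anchored, dried collagen I film beneath the Matrigel. Its monolayers look similar in air, but stay intact and more viable with these bacteria. Without the film, cells on 8 µm PET do not reach confluence even when submerged. The film may soften the surface and spread nutrients between pores, or anchored collagen may simply hold cells better regardless of pore size.

Treat 8 µm PET (100,000 pores/cm²) with plasma for 5 minutes and 5% aqueous 3-aminopropyltriethoxysilane for an hour. Wash, apply 1% glutaraldehyde for 30 minutes, and air-dry. Gel 200 µL of neutralized 1 mg/mL collagen I on it in a 12 mm mold for 30 minutes at 37 °C. Unmold, dry at 40 °C for at least 5 hours, and rinse with water. Mount it on an oxygen-impermeable insert, disinfect, rinse, and coat with 1% Matrigel.

A workable schedule is six days submerged and four at the aerobic interface. Then plug the insert inside an anaerobic chamber and return it to a normal incubator, keeping the basal side oxygenated. Throughout the interface stages, use Advanced DMEM/F12-based medium with 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin conditioned medium giving 20 ng/mL Wnt-3a. Withdrawing growth factors reduces viability. A workable inoculum is 1,000 colony-forming units in 100 µL.

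Protection is partial. After washout and reinoculation, the sheet survives a second day with more cell death, and longer culture appears to lose viability. The support also raises basal secretion of the inflammatory signal IL-8 about eightfold at the aerobic interface, so include bacteria-free controls on the same support.

The benefit isn't established across donors or with pathogens or mixed communities. For such cases, run both supports side by side through anaerobic culture and 24 hours with your bacteria. Compare live-cell coverage across the whole membrane, because the dead fraction of attached cells misses those already lost.

Keep 0.4 µm PET for submerged or bacteria-free aerobic work. For static coculture at an anaerobic air-liquid interface, start with collagen-film 8 µm PET and plan for one day with bacteria, or two with washout and reinoculation.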